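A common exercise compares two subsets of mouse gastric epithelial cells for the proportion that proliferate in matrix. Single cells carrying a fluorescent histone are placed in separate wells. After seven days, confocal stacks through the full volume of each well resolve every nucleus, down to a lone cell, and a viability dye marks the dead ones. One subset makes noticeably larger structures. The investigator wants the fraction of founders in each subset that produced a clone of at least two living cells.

Score the wells directly from the images. For each subset, divide the number of wells containing two or more living cells by the number that received a single founder. Calculate this proportion for each animal, and compare the subsets within animals, giving a confidence interval for the difference.

Unequal structure sizes are a concern when a clone must reach a certain bulk to be noticed. Under ordinary brightfield inspection, a population that makes small clones leaves productive wells looking empty, and its progenitor frequency is underestimated. The remedy in that case is to replate all wells, blank ones included, into a secondary colony assay.

Here, however, the stacks resolve every nucleus in the well. A clone of three cells is registered as surely as a clone of three hundred, so the subset with smaller structures suffers no penalty. The images also measure exactly the property in question, and replating would add nothing to that answer.

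Report the result as the frequency of clone formation at seven days. Show living cells per clone separately, using medians and distributions.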